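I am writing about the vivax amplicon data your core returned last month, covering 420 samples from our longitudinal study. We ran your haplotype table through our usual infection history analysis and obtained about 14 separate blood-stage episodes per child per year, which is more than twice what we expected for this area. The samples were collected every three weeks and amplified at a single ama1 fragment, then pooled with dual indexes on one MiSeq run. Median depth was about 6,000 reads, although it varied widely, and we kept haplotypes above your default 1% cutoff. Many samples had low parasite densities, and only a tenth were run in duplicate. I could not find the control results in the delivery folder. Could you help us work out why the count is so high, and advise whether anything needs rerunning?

The likeliest cause is false haplotypes, because 1% is permissive for low-density samples without replicates. PCR errors typically appear once, one base from a dominant haplotype. Cross-contamination or index misassignment instead gives haplotypes abundant in neighbouring wells or samples sharing an index. Your analysis may also split persistent clones whenever one visit misses them. If it models relapses, it can count one long infection as several short ones joined by relapses, since these look alike at a single locus.

Before rerunning, remove chimeras and try requiring 500 reads per sample and 3 to 5% per haplotype. Separately, allow one or two missed visits within an episode, and count clones appearing together as one episode. See which change lowers the count most. Test any relapse model on simulated long infections. If it splits them, your count is probably inflated and your durations too short.

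We will check what control results exist and send them. Then repeat, in duplicate from DNA, the weak samples contributing one-off haplotypes, keeping concordant calls. Whole plates need repeating only if their negatives show substantial contamination.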